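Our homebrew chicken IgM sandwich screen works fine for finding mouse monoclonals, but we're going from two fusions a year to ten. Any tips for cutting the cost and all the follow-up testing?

I'd keep the assay and concentrate on rejecting unwanted hybridomas earlier, since expansion and cloning cost far more than ELISA wells. I'm assuming you capture chicken IgM, add supernatant and detect with anti-mouse HRP.

To cut the follow-up, I'd make these changes first:

- Use an Fc gamma-specific conjugate covering all mouse IgG subclasses, unless you want IgM monoclonals. This removes many sticky hits and any mouse IgM caught directly by the coat. Check that it doesn't bind your capture antibody or chicken IgM.
- Screen once in single wells around days 10 to 14, then retest hits on the full sandwich, the coat without chicken IgM, and IgY. This exposes antigen-independent signals and light chain binders before you expand anything.
- Try the survivors in your intended application using 24-well supernatant. Clone the best five to ten promptly and freeze the rest as backups. Save purification and sequencing for the finalists.

The assay itself can probably be cheaper too:

- Checkerboard the capture antibody at 0.5, 1, 2 and 4 µg/mL against conjugate at 1:5,000 to 1:40,000. Include a weak positive so that you notice any lost sensitivity.
- Use half-area plates at 25 µL per well to halve reagent use compared with 50 µL. Moving to 384 wells is mainly worthwhile if you already have a suitable washer and dispenser.
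- If you buy purified IgM, try chicken serum at 1:100 to 1:2,000 instead. This needs a mu-specific coat, and you should still confirm finalists on purified IgM.

If only a few percent of wells are positive, pooling four supernatants can save plates, but it dilutes weak hits and delays picking. With higher hit rates, stay with individual wells. If cloning is your main burden, semisolid methylcellulose medium can save a round, although it costs more.

Finally, buy a year's supply of one capture and one conjugate lot, freeze aliquots of control supernatants, and space fusions about a month apart. Run the old and new screens together on one fusion before switching.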